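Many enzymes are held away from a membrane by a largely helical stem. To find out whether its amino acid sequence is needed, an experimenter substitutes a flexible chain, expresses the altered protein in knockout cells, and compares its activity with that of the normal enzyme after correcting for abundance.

Any loss combines the effects of changed sequence and changed spacing. Helices advance 1.5 Å per residue and extended chains 3.5 Å, so equal reach requires roughly (1.5 × helical residues ÷ 3.5) + nonhelical residues, often about half the original count. Keeping the full count can therefore overshoot and sacrifice activity. Because chains coil, the right length must be found experimentally. Test a minimal linker, one at 50–60% and one at full count. Poor spacing can explain any single failure, so interpret the most active construct. If it rescues completely, activity under those conditions needs no native stem sequence.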